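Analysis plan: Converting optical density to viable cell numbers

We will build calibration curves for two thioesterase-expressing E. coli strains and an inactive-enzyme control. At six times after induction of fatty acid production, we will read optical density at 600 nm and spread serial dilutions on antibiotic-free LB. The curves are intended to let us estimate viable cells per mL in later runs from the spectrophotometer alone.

The natural first choice is to pair each optical density with the next morning's colony count. Any colonies still invisible then would be missing from every later estimate. According to reports, some fatty acid producers need about five days to finish appearing under the incubation below, while a near relative needs two nights. We therefore cannot assume a shared correction factor.

Plates, including uninoculated blanks, will spend one night at 37°C and then stay in sleeves at room temperature. We will mark colonies on day one and add new ones on days two and five. Where totals are still increasing, readings will continue until they flatten. Overnight readings will be accepted in future only if all three strains show a negligible rise.

CFU per mL will equal the final count multiplied by the fold dilution and divided by the volume plated in mL. Strains will not be pooled by how quickly their colonies emerge, since two slow strains can differ widely in viability. We will fit a separate curve for each strain, using only its plateau counts.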